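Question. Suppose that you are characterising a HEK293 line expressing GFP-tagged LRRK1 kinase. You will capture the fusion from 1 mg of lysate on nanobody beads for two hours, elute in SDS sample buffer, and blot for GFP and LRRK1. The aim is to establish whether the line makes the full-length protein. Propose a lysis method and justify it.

Model answer. Isolating an enzyme with detergent can reduce its function without reducing its yield, which misleads anyone who treats the two as equivalent. For LRRK1, 1% Triton X-100 gives good recovery and low activity, whereas 0.3% CHAPS or 1% digitonin preserves activity better.

That loss may well occur on these beads. To affect the answer, though, it would have to change what is measured, and this experiment measures the length of a denatured polypeptide. An active chain and an inactive one are equally long.

Routine 1% Triton with protease inhibitors is therefore appropriate. Lyse on ice in about 0.5 mL per 10 cm dish, clarify, and capture as planned. Look for a band of the expected size that both antibodies recognise.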